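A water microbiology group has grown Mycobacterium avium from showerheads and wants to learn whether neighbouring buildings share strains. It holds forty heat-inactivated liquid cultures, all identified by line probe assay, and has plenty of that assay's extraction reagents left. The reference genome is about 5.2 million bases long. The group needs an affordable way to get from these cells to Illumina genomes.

A mapped read exists only if a molecule passes four stages, and each stage sets part of the procedure.

First, the molecule must leave the right cell. Wash the inactivated cells in saline and treat them with DNase to reduce foreign DNA. Use the line probe extraction kit, GenoLyse, as instructed, but hold it at 95°C for ten minutes.

Second, it must be separated from substances that hinder enzymes. Spin for ten minutes at 21,000 × g. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave this for an hour at −20°C and spin for ten minutes at 4°C. Wash in 70% ethanol, dry, dissolve in 20 µL of water, and purify with an equal volume of AMPure XP beads.

Third, it must be tagmented in Illumina DNA Prep. The transposase needs double strands and this lysis is alkaline, so the obvious prediction is failure. However, that assumes that almost nothing remains or becomes double-stranded. For tuberculosis cultures the assumption is wrong, and purified GenoLyse extracts can perform comparably to CTAB extracts, for reasons not yet established.

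The usable fraction thus cannot be deduced from the chemistry. It cannot be read from yield either, since Xpert sample buffer can give abundant DNA that makes no workable library. It must be tested for each reagent. Amplify a mycobacterial target of about 600 bp to flag bad extracts, then measure library concentration and fragment size, because some PCR-positive material still fails.

Fourth, the read must map. Mean depth is at most reads × read length × mapped fraction ÷ genome size. Five million 150-base reads, assuming 80% mapping, give 115× here before losses.

Support for this route is limited and comes from tuberculosis. Compare mapping and depth with CTAB on several individual M. avium cultures, including weak growers, before processing all forty.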